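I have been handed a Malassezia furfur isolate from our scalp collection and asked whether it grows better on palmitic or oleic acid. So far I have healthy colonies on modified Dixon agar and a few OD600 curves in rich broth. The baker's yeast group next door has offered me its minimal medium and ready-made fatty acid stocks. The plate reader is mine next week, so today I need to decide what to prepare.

My first question is what those stocks are dissolved in. Saccharomyces recipes often use Brij-58, and starved M. furfur will not grow in that even with 1 mm of either acid per litre, meaning 1 mM. I would get two false negatives, and using less Brij would not rescue them.

I will make my own stocks at 10 mM in 10% Tergitol NP-40, checking that the bottle is not Nonidet P-40. They need warming and filtering, and the palmitic stock needs rewarming before use.

Lipid brought along from Dixon agar could pass for weak growth. I will therefore suspend colonies in water without Tween, then shake about 5 million cells per ml for three days at 33°C in minimal medium lacking lipid and detergent.

Each well gets 15 µl cells, 15 µl stock and 120 µl minimal medium, giving 1% Tergitol. I will shake at 33°C, read hourly for 72 hours, subtract each supplement's cell-free blank and look for aggregates microscopically.

I expect similar growth on both acids and none on Tergitol alone. The evidence covers only one strain of this species, so I will first try both carriers with and without palmitic acid.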